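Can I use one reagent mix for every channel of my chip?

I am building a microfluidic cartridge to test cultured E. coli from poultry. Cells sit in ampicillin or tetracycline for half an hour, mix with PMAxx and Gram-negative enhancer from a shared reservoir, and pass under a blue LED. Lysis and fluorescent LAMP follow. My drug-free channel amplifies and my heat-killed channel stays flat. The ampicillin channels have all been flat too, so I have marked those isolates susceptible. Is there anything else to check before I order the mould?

Best answer: Hold the order, because you will probably need a separate enhancer supply. PMAxx measures permeability, and with enhancer it can shut down amplification from ampicillin-exposed cells even when they are resistant. Your controls would still look perfect, since neither contains living cells that have met ampicillin. Relabel those isolates as indeterminate.

Removing enhancer everywhere risks the opposite mistake. Tetracycline-susceptible cells can exclude dye without it and appear resistant.

Load one known resistant and one known susceptible strain for each antibiotic. Run them with and without drug under three conditions: no dye, 25 µM PMAxx, and PMAxx plus 1× enhancer. Retain your heat-killed channel and add a no-template one. Choose whichever condition leaves the exposed resistant strain near the live signal while the susceptible strain goes negative. That will probably be dye alone for ampicillin and dye plus enhancer for tetracycline, though this rests on few strains and needs checking on your chip.

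Reserve channels for both exposed strains in the final design. Then retest your isolates and confirm them by broth microdilution.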